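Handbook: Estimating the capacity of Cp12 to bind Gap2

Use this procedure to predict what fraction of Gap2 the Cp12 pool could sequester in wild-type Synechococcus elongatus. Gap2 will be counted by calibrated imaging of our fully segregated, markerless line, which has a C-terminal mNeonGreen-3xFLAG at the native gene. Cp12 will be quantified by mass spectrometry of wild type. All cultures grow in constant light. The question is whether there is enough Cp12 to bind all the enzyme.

The two inputs come from different strains, and the tagged strain has only about half the wild-type amount of Gap2. Combining them directly would make Cp12 look sufficient even if it could bind just half the native pool.

1. Grow both strains side by side in replicate, so that culture differences do not masquerade as tag effects.
2. Blot serial dilutions with an antibody to Gap2 itself, which detects both forms. Normalize to total protein, because untagged Prk also drops when Gap2 is tagged.
3. Divide the imaging count by the tagged-to-wild-type ratio to obtain native Gap2, G. A ratio near one needs no adjustment.
4. While blots are pending, set G to twice the count. Also try the raw count and values well above double, since the factor is approximate.
5. Convert Cp12 to B, the number of Gap2 subunits it can bind. Do not double B, which already describes wild type.
6. Report the maximum sequestered fraction as B/G, capped at one. If sufficiency changes across the range in step 4, finish the blots before calling Cp12 sufficient.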